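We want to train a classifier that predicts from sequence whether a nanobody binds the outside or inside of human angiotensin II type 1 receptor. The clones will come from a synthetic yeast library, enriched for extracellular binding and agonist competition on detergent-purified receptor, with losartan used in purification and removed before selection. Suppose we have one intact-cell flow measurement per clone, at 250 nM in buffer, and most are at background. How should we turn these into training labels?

Labeling the blanks "inside" would put real extracellular binders in the wrong class, and the classifier would learn that error. The right labels follow from how a stain arises.

In a simple equilibrium model, signal above background is proportional to receptor number times occupancy:

occupancy = N / (N + K)

Here N is nanobody concentration and K is its dissociation constant. A blank can therefore mean either an inaccessible epitope or a K far above N.

K can depend on what occupies the pocket. In structurally characterized cases, the nanobody contacts both receptor and antagonist, and its receptor contacts alone are too weak for staining. Why such clones pass selection on nominally empty receptor is unknown, and the argument does not depend on it.

If a saturating drug strengthens binding by a factor a, then:

occupancy with drug = N / (N + K/a)

For illustration, take K = 25 µM and a = 100. At 250 nM, occupancy is about 1% without drug and 50% with it, for the same epitope.

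The factor a belongs to each clone and drug pair. One changed functional group can abolish binding, and a clone can need a drug it never encountered. Several ligands must therefore be tested:

1. Set up no ligand, losartan itself, two other antagonists and angiotensin II, each with ligand-matched, receptor-negative cells.
2. Preincubate cells with 10 µM ligand in 50 µL for 30 minutes at 4 °C.
3. Add nanobody to 250 nM in a final 100 µL and incubate for one hour.
4. Wash and resuspend with 5 µM ligand, and gate on receptor expression.
5. Titrate specific binders with and without ligand.
6. For remaining blanks, verify ligand saturation and staining by a known binder. Then try more nanobody, a bivalent format or permeabilized cells.

The antagonists can roughly triple the binders detected. Label specific intact-cell signal in any condition "outside", reserve "inside" for direct evidence of a cytoplasmic epitope, and exclude unassigned clones from training.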